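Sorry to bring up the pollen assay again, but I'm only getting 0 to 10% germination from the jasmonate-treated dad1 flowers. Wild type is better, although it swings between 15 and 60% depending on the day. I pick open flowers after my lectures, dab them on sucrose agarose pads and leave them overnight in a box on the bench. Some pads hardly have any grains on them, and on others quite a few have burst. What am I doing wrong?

The assay is probably the main problem, since wild type is swinging too. Arabidopsis pollen is notoriously fussy, so get wild type consistently above about 50% before judging the dad1 rescue.

I'd fix flower age and pollen density first. Pick freshly opened flowers at the same time each morning, before lectures if possible, and check under a dissecting scope that the anthers are shedding. Dab three or four onto one small patch, because sparse pollen germinates poorly.

Next, control temperature and humidity. Put the pads in a sealed box with wet tissue in a 22 °C incubator. Bursting usually points to free water on the surface or unsuitable medium, so keep condensation from dripping on them. Make pads fresh with 10% sucrose, 0.01% boric acid, 5 mM calcium chloride, 5 mM potassium chloride, 1 mM magnesium sulfate and 1.5% low melting agarose, at pH 7.5. Check the pH each time, and if bursting persists, compare 10, 15 and 18% sucrose.

The dad1 flowers may also be incompletely rescued, especially if the nearly empty pads are theirs. Jasmonate acts on buds shortly before they open, so flowers already open at treatment won't benefit. Remove those, dip the clusters daily in 500 µM methyl jasmonate with 0.05% Tween 20, and use flowers that open two to three days after starting.

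Next time, put wild type and treated dad1 side by side on each of three pads. Count about 200 grains per patch, scoring tubes longer than the grain and recording bursts separately. If both do badly, it is still the assay. If only dad1 does, look at the treatment.

If the pads keep misbehaving, pollinate untreated dad1 pistils with the treated pollen and check seed set, leaving a few unpollinated as controls. Have a look at your treated plants today, too, because siliques filling with seed would mean the rescue is already working.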